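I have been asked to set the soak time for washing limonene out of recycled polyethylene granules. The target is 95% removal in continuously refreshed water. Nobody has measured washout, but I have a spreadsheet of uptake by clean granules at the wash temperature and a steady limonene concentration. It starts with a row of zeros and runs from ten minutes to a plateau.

My soak time will be about 3/k, so any inflation of k leaves the granules underwashed. Early diffusion into plastic is often much faster than later exchange, and an exponential anchored at zero can overstate k severalfold while looking fine. I need the slow constant, which governs release. I will therefore discard the row of zeros and fit the loading to q = qe − (qe − q0)exp(−kt), estimating k, the plateau qe and the early gain q0 together. That k could still be off about twofold, so I will confirm the schedule on a washed batch.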